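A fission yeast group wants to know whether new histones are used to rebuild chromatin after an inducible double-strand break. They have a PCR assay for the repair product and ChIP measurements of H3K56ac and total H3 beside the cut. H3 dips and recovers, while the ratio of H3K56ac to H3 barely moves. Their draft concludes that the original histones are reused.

That conclusion treats a missing mark as proof that no marked histone arrived. Consider how the signal is produced. The acetylated H3 present at fixation equals the starting amount, plus what was deposited, minus what was deacetylated or displaced. Deacetylation lowers the H3K56ac signal while leaving H3 in place. Reused histones and promptly deacetylated new histones can therefore give the same trace.

In budding yeast, sirtuins appear to erase the mark so quickly that the ratio stays roughly flat at a repaired break, despite checkpoint activation. A local rise emerges only under sirtuin inhibition. Separating the two explanations thus requires shrinking the deacetylation term.

1. Split the culture and give one half nicotinamide before reassembly starts, keeping it present throughout. Begin with the budding yeast dose of 25 mM, and check by immunoblot that bulk H3K56ac increases.
2. Measure cutting and repair in each half. Take an uncut sample, then closely spaced samples around the appearance of product. The signal can fade even with inhibitor, possibly through histone exchange, so one late sample is inadequate.
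3. Precipitate H3K56ac and H3 from the same chromatin. Assay about 0.6 kb from the cut and at an uncut locus.
4. Compute R = (H3K56ac IP/input)/(H3 IP/input) and divide by the starting R. Graph each locus separately, since the drug can raise acetylation everywhere.
5. Check whether treatment alters checkpoint signaling, using Chk1 phosphorylation where budding yeast workers would use Rad53.

A temporary rise found only at the treated break supports deposition followed by deacetylation. If that trace is also flat, test antibody specificity in an rtt109 deletion and consider background from transcription. Assembly itself is judged from H3 loss and recovery.

The supporting evidence is limited to single-strand annealing in budding yeast. Fission yeast may differ, and the paired cultures are how the group can find out.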